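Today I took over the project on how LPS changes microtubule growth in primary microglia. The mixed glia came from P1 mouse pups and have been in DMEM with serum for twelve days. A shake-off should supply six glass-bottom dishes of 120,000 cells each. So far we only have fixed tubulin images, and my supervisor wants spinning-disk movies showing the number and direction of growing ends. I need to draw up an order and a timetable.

What matters here is that these are neonatal mouse shake-off cells kept in serum. My instinct was to buy a microglia-evolved capsid and wait six days, but such cultures take up plain AAV-DJ and express within two, even from a single-stranded genome. My instinct would have tripled the wait.

I will request AAV-DJ with a CBh-driven eGFP plus-tip peptide. Day zero is for plating on collagen IV in DMEM with 10% FBS and CSF-1 at 10 ng/mL. Virus goes on at day one: 120,000 cells × 5 × 10^4 genomes each ÷ 3 × 10^12 genomes/mL comes to 2 µL per dish. On day three I take five-minute movies before LPS and one and four hours afterward. Low, even fluorescence is what I want.

Since other groups have had uneven results, I will rehearse with this lot at a third, the full and triple the dose, scoring labeled cells and distinct comets. I expect no inflammatory induction from the vector, but will check Nos2, Il1b and Ptgs2 alongside untreated and LPS-treated dishes.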